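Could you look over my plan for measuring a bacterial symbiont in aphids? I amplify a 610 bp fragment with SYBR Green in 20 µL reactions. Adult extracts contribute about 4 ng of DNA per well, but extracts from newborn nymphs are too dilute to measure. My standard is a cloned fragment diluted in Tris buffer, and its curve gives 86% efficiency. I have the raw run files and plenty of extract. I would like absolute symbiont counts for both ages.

First, put background DNA into every reaction. At this product length, DNA-poor wells can amplify less efficiently than DNA-rich ones, even with a decent standard curve. Lagging standards would inflate the adult counts and could exaggerate the age difference.

Check that your primers cannot bind pUC19, then include 1 µL of a 1 ng/µL stock per reaction in the common master mix, giving 0.05 ng/µL. Supplementing only the standard diluent would leave the nymphs mismatched. Linearize your standard too.

Next, judge each well by its own curve. Give LinRegPCR the fluorescence without baseline subtraction, ROX-normalized if applicable, and let it estimate baselines. Fit log10 fluorescence against cycle across four to six exponential cycles, and calculate percent efficiency as 100 × (10^slope − 1). Adults, nymphs and standards should agree within the 70–110% range.

Support for this comes from one laboratory, and not every mix responds. Try 0, 0.025, 0.05 and 0.1 ng/µL on both ages and on high and low standards, keeping the lowest dose that aligns them. Confirm that blanks remain negative and melt peaks stay put.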